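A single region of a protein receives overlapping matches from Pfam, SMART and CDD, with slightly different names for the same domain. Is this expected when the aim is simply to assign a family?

Yes, that's expected. Pfam, SMART and CDD each build and name their own models, so the same domain often appears several times with slightly different names and boundaries. Count it as one domain, and take the agreement as reassuring.

In InterProScan, these matches are usually grouped under one InterPro entry, whose name and accession you can report. If they fall under parent and child entries, use the most specific well-supported one. For the family of the whole protein, prefer an entry of type "Family" if there is one, since a domain can occur in many different families. Otherwise, describe it as a protein containing that domain.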